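Viability stains are used to forecast which cultures will recover from a drug. With Leishmania, arrested parasites can pass the test and still fail to multiply after washout. The stain certifies a sealed membrane, and division takes much more. Why some lines recover better is unknown.

Precursor feeding aims to find where hormone synthesis is blocked in fly larvae. Added cholesterol can carry a generally weakened larva through one moult, probably using what enzyme remains, although development then stops. Both assays set a lower bar than the outcome they are taken to predict.

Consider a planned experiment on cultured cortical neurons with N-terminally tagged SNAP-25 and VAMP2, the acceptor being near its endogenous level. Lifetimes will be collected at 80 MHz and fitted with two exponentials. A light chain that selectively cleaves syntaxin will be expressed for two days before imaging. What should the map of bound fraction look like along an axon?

FRET sets a low bar as well, since two molecules need only be near each other. A system that has lost its full capability can often still meet such a condition. Association here answers to the sealed membrane or first moult, and exocytosis to regrowth or complete development. Reading the map as release readiness would therefore credit silent terminals with function.

The resemblance is one of logic, and the distribution must be learned from neurons themselves. Cleaving syntaxin nearly eliminates post-fusion cis complexes, so shafts fall close to background. SNAP-25 and VAMP2 nevertheless remain about 14.5% bound in boutons, probably as binary complexes promoted by the active zone, although tethering could contribute.

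To predict your own map, subtract adjacent shaft values from bouton values in untreated sister cultures, expecting 10–14 points. Confirm cleavage by syntaxin immunostaining and loss of shaft signal. Successfully silenced boutons should remain hotspots at about that difference or slightly above it.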